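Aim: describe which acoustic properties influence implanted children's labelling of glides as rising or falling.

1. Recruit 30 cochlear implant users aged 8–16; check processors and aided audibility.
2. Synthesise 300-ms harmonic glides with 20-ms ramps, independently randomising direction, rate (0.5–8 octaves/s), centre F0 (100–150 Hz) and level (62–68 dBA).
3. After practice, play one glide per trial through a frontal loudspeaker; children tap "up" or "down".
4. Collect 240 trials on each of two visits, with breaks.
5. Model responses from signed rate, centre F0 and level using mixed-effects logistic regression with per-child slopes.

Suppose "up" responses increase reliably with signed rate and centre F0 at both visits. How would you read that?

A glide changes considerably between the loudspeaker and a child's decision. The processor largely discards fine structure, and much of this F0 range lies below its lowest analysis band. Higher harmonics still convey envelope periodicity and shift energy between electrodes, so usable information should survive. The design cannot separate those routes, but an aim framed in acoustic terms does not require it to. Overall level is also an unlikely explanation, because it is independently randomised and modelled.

Does the centre F0 effect undermine the task? Children may call a sound "up" partly because it is high, or ends high. That would be a problem if accuracy were converted into a threshold for hearing direction, since height-based answers would distort the estimate. Here no threshold is claimed, and the aim is to describe what drives the labels. Centre F0 is randomised independently of signed rate and has its own slope, so its influence is one of the findings. Per-child slopes allow for differing strategies, and agreement across visits makes a passing confusion unlikely.

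The result shows that both the sweep and the overall F0 influence these children's labels: over the tested ranges, more positive slopes and higher centres each draw more "up" responses. The study should go ahead as planned and report both effects.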